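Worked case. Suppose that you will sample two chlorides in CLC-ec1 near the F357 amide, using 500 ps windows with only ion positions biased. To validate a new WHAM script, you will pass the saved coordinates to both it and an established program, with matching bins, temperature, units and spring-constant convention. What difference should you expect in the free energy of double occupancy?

Solution. The familiar factor-of-two error in the spring energy is excluded by the shared convention.

Brief windows can also misrepresent a slowly switching part of a molecule, distorting any map coupled to it. The F357 side chain acts on chloride through its backbone and can abolish the doubly occupied minimum. Establishing that state's real stability would take a map for each restrained rotamer and torsional profiles at fixed occupancies.

That distortion may well occur here, but it could separate the two answers only if they came from different samples. Both programs solve the same equations for the same coordinates. Run the windows as planned, converge both analyses tightly and give the maps a common zero. Expect agreement within numerical tolerance.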